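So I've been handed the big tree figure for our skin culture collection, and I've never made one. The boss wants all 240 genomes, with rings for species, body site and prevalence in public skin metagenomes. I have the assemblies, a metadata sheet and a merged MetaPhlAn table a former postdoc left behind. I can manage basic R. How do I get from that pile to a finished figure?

Build the tree with GToTree, then draw it in R with ggtree and ggtreeExtra. First make the assembly filenames match your metadata IDs, check quality with CheckM2 (over 90% complete, under 5% contamination), and assign species with GTDB-Tk, preferably on a cluster. Run GToTree with its Bacteria marker set and check that all 240 genomes survive filtering.

For prevalence, keep the MetaPhlAn rows containing s__ but not t__, and calculate the percentage of samples in which each species exceeds a stated threshold, say 0.1%. Confirm that the columns really are public skin samples, and note the database version. MetaPhlAn and GTDB names can differ (older tables list Cutibacterium acnes under Propionibacterium), and MetaPhlAn's marker genes can place a genome somewhere other than its closest whole-genome match. So simulate reads from each assembly with ART at tenfold coverage, profile them with the table's MetaPhlAn version, database and settings, and join prevalence on each genome's dominant label. If you can't recover that setup, resolve mismatches by hand. Leave unmatched species as NA rather than zero.

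Make one table with tip label, species, body site and prevalence. Read the tree with ape::read.tree, root it with phangorn::midpoint, and plot it with ggtree(tree, layout = "fan"). Add each ring using geom_fruit with geom_tile, calling ggnewscale::new_scale_fill() between rings. If that gets frustrating, iTOL does the same in a browser.

Hide the tip labels, colour only the ten or so commonest species, add a scale bar and export as PDF. Species should form solid blocks, so check any stray tile for mislabelling before showing your boss.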